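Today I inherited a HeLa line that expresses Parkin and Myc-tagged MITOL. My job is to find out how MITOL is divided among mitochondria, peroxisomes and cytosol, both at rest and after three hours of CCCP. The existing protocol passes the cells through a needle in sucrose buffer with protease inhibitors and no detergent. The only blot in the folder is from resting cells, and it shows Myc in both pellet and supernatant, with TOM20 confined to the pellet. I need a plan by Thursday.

Tagged MITOL can come off mitochondria in substantial amounts while a sample is being fractionated, even though it has four membrane spans. That old supernatant band may therefore have arisen in the tube. TOM20 cannot reassure me, since it can stay while MITOL leaves, and the loss is too poorly quantified for me to correct by arithmetic.

The plausible culprit is p97/VCP, which extracts MITOL from damaged mitochondria and may remain active after lysis. Our protease inhibitors would not stop it, so my main change is to the buffer.

1. I will add the p97 inhibitor NMS-873 to the lysis buffer, trying 10 µM first, and work fast on ice. I must not dose the living cells, or I will block the relocation I want to measure.
2. For each condition, I will break a matched portion of cells with vehicle alone.
3. After clearing nuclei, I will collect a mitochondria-rich pellet at 3,000 × g, then a peroxisome-rich pellet at 100,000 × g, saving the last supernatant.
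4. I will probe equal cell equivalents of input and every fraction for Myc, TOM20, PMP70 and LDH. I expect some peroxisomes in the first pellet, but almost no mitochondria in the second.
5. I will divide the last supernatant's signal by the total of all three fractions to get the released share, and check that total against the input. Separately, I will divide the second pellet by both pellets to get the peroxisome-rich share. That number excludes soluble MITOL and describes only an enriched fraction.

If NMS-873 reduces the released share, detachment after lysis is likely. Its benefit apart from the stepwise spins has not been shown, so if it makes no difference, I will titrate it and see whether release increases as the homogenate sits. Soluble MITOL can also be real, as when import fails, so I will image intact cells too, preferably with an endogenous tag.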